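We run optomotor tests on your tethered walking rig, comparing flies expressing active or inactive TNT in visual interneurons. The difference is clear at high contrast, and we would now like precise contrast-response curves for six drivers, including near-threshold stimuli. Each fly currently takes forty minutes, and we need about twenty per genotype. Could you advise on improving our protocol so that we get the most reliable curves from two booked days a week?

I would shorten each session and concentrate the trials near threshold. Twelve genotypes at twenty flies is 160 rig hours, or at least ten weeks of your bookings, and precision usually depends more on fly number than on extra repeats.

Start by reanalyzing your existing data using only the first twenty minutes. If the estimates hold, halve the session. Then pilot one driver to choose about seven contrasts, such as 0, 1, 2, 4, 8, 25 and 100%, shifting them to cover the rise for both genotypes. Measure the actual contrasts with a photometer, since displays are least trustworthy at small steps, and keep mean luminance and temporal frequency fixed.

Spend some of the saved time on a non-expressing baseline, UAS-TNT with the drivers' empty landing site, which drivers sharing a site and background can share. Inactive TNT can itself weaken responses to faint odors. Whether it does so in your visual neurons is uncertain, so check each inactive curve against this baseline before calling it normal, adding driver-only flies if they differ.

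Use two-second stimuli with three-second gaps, in randomized blocks containing both directions. Fifteen blocks take under eighteen minutes. Take half the difference between directions to cancel turning bias, and use the full-contrast trials to track fatigue.

Tether the next flies while one runs, allowing thirty minutes of recovery. Interleave baseline, active and inactive TNT flies at matched ages and times of day, and reject poor walkers on a preset criterion unrelated to their turning response.

Fit threshold and maximum response separately, bootstrapping over flies, because normalizing can hide a loss of gain. If time is still short, screen all six drivers at three contrasts and collect full curves for the most informative.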